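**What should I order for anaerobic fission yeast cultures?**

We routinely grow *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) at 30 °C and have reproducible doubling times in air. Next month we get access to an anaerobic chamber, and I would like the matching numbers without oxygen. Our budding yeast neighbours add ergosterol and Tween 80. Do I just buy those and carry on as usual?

You don't need added sterols, since this species substitutes hopanoids. What needs checking is EMM. It can support roughly aerobic rates without oxygen at 37 °C, but experience differs between labs. The evidence for failure is thin and its cause untested, so don't assume that temperature explains it.

Run a pilot in that chamber at the temperature you intend to use. Start aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). Passage each anaerobically in its own deoxygenated medium to the end of exponential phase, and only then inoculate the flasks you will measure. Otherwise, leftover lipids can make a failing culture look healthy.

Include aerobic flasks of both media, plus anaerobic *S. pombe*, whose continued growth would suggest oxygen contamination. If your strain grows in aerobic EMM and anaerobic YES but not anaerobic EMM, move to YES or buffered, supplemented yeast nitrogen base. Both are tested without ergosterol or Tween 80. Compare doubling times within one medium, using ln(2) divided by the exponential slope of ln(optical density) against time.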